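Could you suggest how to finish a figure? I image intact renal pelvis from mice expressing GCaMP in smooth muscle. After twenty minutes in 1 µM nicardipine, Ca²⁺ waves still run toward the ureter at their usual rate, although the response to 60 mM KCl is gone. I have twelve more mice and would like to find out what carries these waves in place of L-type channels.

Keep L-type channels on your list. In this tissue, 1 µM nicardipine can spare waves that 1 µM isradipine makes undetectable. Survival may reflect the less sensitive Cav1.3, while abolition may involve T-type block. Neither explanation is proven. Your KCl control cannot decide, because depolarisation strengthens dihydropyridine block.

Split your mice among nicardipine, isradipine, the selective T-type blocker TTA-A2 and vehicle as a pilot. Measure frequency and propagation at tenfold steps from 1 nM to 10 µM. Submicromolar suppression by both dihydropyridines supports L-type dependence. If only isradipine works, write "isradipine-sensitive waves".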